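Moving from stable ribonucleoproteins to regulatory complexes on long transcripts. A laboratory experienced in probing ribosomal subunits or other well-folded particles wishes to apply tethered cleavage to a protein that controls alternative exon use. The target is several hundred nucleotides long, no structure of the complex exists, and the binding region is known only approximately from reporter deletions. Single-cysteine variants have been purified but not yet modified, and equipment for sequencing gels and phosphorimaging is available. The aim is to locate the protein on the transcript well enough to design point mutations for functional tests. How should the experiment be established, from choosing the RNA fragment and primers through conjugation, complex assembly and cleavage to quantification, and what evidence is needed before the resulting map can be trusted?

Establish a specific complex before conjugating anything, because, unlike a ribosomal particle, this one may occupy several sites. Use gel shifts with competitor tRNA to choose a 200 to 300 nt fragment spanning the deletion-defined region with generous flanks. Space primers every 100 to 150 nt, with one at least 40 nt downstream of the suspected site.

Remove reductant and label each variant with tenfold excess Fe-BABE at pH 8 for an hour at 37 °C, treating cysteine-free protein identically. Desalt, confirm modification by mass spectrometry, and retest binding and splicing regulation.

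Assemble 100 nM RNA with 0.1 to 1.2 µM conjugate, avoiding added glycerol. Purified components suit folded particles, but naked pre-mRNA offers many weak sites, so also try 9% splicing-competent nuclear extract with 1 mM ATP, 20 mM creatine phosphate and about 1 µM conjugate. Despite scavenging radicals, extract can give a clearer pattern, probably because its proteins occupy those sites. The gain is uncertain, so keep whichever condition gives the best reproducible signal over background. Cleave with fresh 5 mM ascorbate and 0.025% peroxide for up to ten minutes on ice, keeping at least 70% of the RNA intact. Quench with thiourea, extract, and run extensions beside sequencing ladders.

Normalize to total lane signal and accept clusters about twofold above the matching cysteine-free control in three independent experiments. They should require peroxide and ascorbate, disappear with excess unlabelled protein, and recur on the longer transcript. If cleavage is diffuse, narrow the site by footprinting first.

Cuts mark proximity to the tether, so mutate candidate motifs between or beside clusters. Trust the map when those mutations remove the local cuts, even if binding persists elsewhere. Then test exon regulation, for which even a strong contact may be unnecessary.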